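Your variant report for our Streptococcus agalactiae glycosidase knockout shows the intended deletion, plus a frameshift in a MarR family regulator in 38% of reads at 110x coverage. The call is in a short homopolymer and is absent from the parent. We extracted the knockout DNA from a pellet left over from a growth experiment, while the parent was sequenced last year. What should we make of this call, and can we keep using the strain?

It's probably a real subpopulation, perhaps selected during the growth experiment. Check whether the gene is fabT, the MarR family repressor of fatty acid synthesis, and whether the pellet came from defined medium. That medium can select fabT mutants within one to three cultures, even in wild type, so the call may be unrelated to your deletion.

Illumina rarely gives 38% errors in a short homopolymer, though Nanopore can. Check strand balance and run the parent's reads through the same pipeline.

Pause experiments and streak the original knockout stock on Todd Hewitt agar. Sanger sequence the locus from about ten colonies, the stock itself, the submitted DNA and your current parent. Mixed traces only in the submitted DNA point to the growth experiment, while a clean trace there suggests an artefact.

You can keep using the strain once you've frozen a colony with the deletion and an intact regulator, ideally confirmed by genome sequencing. If none is clean, return to an earlier isolate or rebuild. Repeat key phenotypes with complementation, using washed Todd Hewitt precultures and rechecking the locus afterwards. Suspect a suppressor if mutations keep returning in the knockout but not in the parent grown alongside.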